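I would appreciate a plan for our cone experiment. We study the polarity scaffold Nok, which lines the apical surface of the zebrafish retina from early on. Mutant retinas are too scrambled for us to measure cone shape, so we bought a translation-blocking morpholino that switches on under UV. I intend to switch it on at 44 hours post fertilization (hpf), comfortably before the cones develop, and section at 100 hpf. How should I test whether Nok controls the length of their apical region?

The cone shape you measure will reflect both Nok made before the UV and Nok made afterward. Your morpholino removes only the second supply, and the first can take nearly a day to run down. With differentiation beginning around 52 hpf, your eight-hour margin could easily produce a false negative.

Move the exposure to about 30 hpf, which allows 22 hours. The dwindling supply will probably preserve most layering.

Prepare the morpholino and caging strand at roughly 1:1, and verify that UV at 5 hpf gives the full early phenotype. Then expose separate dishes at 24, 30, 36 and 42 hpf, because the best time for Nok is uncertain. Use the last one that yields a strong cone defect without scrambling the layers. Include an injected dish that never sees UV, and stain some embryos for Nok at 52 hpf to see whether it has actually gone.

Count cones as well as measuring them, since knockdown may prevent differentiation. Intervening near 50 hpf would require a way to block the protein itself.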